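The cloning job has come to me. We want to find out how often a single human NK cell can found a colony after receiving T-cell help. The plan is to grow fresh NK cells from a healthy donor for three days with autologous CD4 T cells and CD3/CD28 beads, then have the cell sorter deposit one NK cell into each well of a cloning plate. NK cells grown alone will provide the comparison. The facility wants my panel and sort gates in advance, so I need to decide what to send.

I should label the NK cells with CFSE before they meet the T cells, and ask the facility to sort on that label.

In this kind of culture, a fraction of NK cells pick up CD3 from the T cells, and many stain dimly for CD4. A standard CD3−CD56+ sort would send roughly 5–40% of my NK cells to waste. I would be comparing a selected part of the helped population with essentially all of the control population. On a sorter I cannot repair that by regating afterwards, because the rejected cells never reach the plate.

These are the steps I need.

1. On day zero, I will stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature and wash them. This step matters most, since it cannot be added at harvest.

2. I will add some to the unlabelled T cells and put the rest in NK-only wells, so both arms have had the same dye treatment.

3. On day three, I will harvest, remove the beads, and stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark. After washing, I will add a viability dye.

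4. I will gate on live, CFSE-positive singlets. The CFSE gate must extend down to the dimmer, divided cells, or I will select against the very cells that are growing.

5. I will record CD3 for each deposited cell by index sorting, without excluding on it. Nor will I use it to pick out helped cells, as it is not an established marker of help.

6. For each arm, I will divide the number of wells with colonies by the number seeded.

My request to the facility will read: one live, CFSE-positive singlet per well, including divided cells, with no CD3 or CD4 exclusion.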